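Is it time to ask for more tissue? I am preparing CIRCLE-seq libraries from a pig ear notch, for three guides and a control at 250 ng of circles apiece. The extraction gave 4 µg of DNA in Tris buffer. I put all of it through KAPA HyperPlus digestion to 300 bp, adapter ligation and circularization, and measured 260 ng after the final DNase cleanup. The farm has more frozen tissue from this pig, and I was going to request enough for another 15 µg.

Yes, request it. The time to question such a request is when the estimate comes from a sonicated preparation with poor recovery. In that case, changing to enzymatic fragmentation can sometimes make the existing DNA sufficient. Your HyperPlus digestion is already enzymatic, and it gave a full reaction's worth of circles from 4 µg. You simply have more reactions than one notch can support.

Your recovery is 260 ng divided by 4,000 ng, or 6.5%. Four reactions take 1,000 ng, leaving you 740 ng short. Dividing 740 ng by 0.065 gives about 11.4 µg of additional genomic DNA, so 15 µg leaves a sensible margin for variation between preparations.

Extract the new tissue the same way, and keep EDTA out of the final buffer because it inhibits the digestion. Check that the fragments still average 300 bp, circularize at 5 ng/µL, and quantify after removing linear DNA. Then cleave 250 ng per guide in 100 µL with 90 nM each of Cas9 and guide, running your control alongside.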